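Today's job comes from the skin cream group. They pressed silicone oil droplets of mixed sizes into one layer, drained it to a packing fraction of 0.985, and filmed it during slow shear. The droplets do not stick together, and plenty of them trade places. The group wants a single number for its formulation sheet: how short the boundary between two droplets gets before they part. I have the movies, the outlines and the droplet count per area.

My instinct is to let the flat contact shrink until its two water-filled junctions meet. But even nonsticky contacts can collapse abruptly with about one junction width left, however slow the shear. I will start from that length, then track many events and report the flat length at which rapid collapse begins, alongside junction width and measured packing. The starting estimate is rough and comes from one emulsion system, so I will ask for other frame rates and shear rates and see whether our threshold holds.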